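It is easy to call a human neural graft immature because its glowing cells have few connections. But grafted cells can silence their reporter as they become neurons, so recordings may omit the most mature ones.

Calling nonfluorescent fibroblasts inactive in a freshly injured mouse heart is a similar error. Most activated cells are still dark at that stage, probably because their reporter trails the protein it represents. In both cases, a transgene covers only part of a changing population.

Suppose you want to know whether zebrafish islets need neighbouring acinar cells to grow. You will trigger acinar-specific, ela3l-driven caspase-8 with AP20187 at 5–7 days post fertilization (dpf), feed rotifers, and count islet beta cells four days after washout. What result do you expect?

| System | Ongoing change | Cells missed |
|---|---|---|
| Graft | Differentiation | Silenced neurons |
| Heart | Activation | Activated but dark fibroblasts |
| Pancreas | Rapid growth | Probably immature acinar cells |

In the pancreas, a missed cell survives. Expect roughly 6% of the tissue to persist and regrow early, so normal islet growth could wrongly suggest independence.

Waiting won't reveal silenced neurons, but it helps here, as in the heart. Acinar proliferation stays high until about 7 dpf despite strong ela3l expression, and its decline should set your start. Apply 5 µM AP20187 at 7–9 dpf for virtually complete loss. Count beta cells by day 4, before recovery accelerates, and verify acinar absence with a nuclear reporter.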